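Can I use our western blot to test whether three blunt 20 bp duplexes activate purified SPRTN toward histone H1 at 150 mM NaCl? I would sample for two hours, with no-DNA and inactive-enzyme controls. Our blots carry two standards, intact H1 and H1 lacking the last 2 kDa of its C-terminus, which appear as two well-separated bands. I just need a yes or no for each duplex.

Run the blot as planned and score the appearance of shortened H1. Short blunt duplexes can make SPRTN trim about 2 kDa from H1's labelled C-terminus, and the concern arises when a readout might not tell the remainder from the intact protein. Your standards show that your blot detects both and separates them, so you need no dye or additional experiment. Answer yes for any duplex that makes a shorter band accumulate above your controls, however small the shift, and no, under these conditions, for any that does not.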